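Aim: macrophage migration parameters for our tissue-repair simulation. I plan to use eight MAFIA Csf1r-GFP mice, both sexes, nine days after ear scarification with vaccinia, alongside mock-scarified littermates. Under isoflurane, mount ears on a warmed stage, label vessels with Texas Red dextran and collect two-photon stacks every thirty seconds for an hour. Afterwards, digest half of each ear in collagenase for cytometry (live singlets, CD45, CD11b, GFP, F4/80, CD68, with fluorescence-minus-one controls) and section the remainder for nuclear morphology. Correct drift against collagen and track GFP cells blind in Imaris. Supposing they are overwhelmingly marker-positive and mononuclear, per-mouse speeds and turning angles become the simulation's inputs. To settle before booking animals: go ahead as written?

Your simulation will inherit the behaviour of whichever cells are green, so both tracking and identity matter. The tracking looks sound. Thirty-second intervals should resolve leukocyte movement, warming limits the effect of anaesthetic cooling, and collagen provides an independent drift reference. The MAFIA suicide construct should remain inactive without its dimeriser.

Identity is less secure. Csf1r-GFP also labels monocytes, neutrophils and some dendritic cells. In resting dermis, F4/80, CD68 and an unsegmented nucleus are a reasonable guide to macrophages, largely because few recruited cells are present. Nine days after vaccinia, that condition is unlikely to hold. Inflammatory monocytes can satisfy every one of your criteria. Activated or immature Ly6G-positive cells can also carry CD11b, CD68 and some F4/80 signal, and their nuclei may look mononuclear, particularly in sections. Fluorescence-minus-one controls establish where positivity begins, but cannot make those markers specific.

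An overwhelmingly positive, mononuclear result could therefore conceal a substantial population of other myeloid cells. These often move much faster than settled macrophages, so even a minority could inflate speeds and alter turning angles. Mock-scarified ears will not expose the problem, because they lack the same infiltrate. Digestion also releases cell types unequally, so proportions in the cytometer need not match those in your movies.

I would make two changes before booking the full cohort. Add Ly6G, Ly6C and CD64 to the panel and try it on a small pilot of day-nine ears. Then, if the GFP population proves mixed, identify cells within the movies, for example with a low, non-depleting dose of fluorescent anti-Ly6G and registered staining of the imaged field afterwards, and derive parameters only from tracks assigned to macrophages. I am fairly confident that the present checks cannot exclude this mixture, though much less sure how large it will be.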